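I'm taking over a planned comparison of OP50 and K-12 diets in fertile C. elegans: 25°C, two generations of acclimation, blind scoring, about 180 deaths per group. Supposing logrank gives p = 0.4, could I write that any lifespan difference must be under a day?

That statistic treats all of adulthood as one compartment. Draw a boundary wider than an effect, and everything else inside makes it look slight. In fly brains, strongly male-enlarged regions get overlooked because the traditional compartments being measured don't match them.

My affected region is a stretch of time. These diets mostly change mortality before about day 10, and the curves then meet or cross. Logrank can miss a gap approaching two days, so I could be denying a real benefit.

I couldn't write that sentence, then. A limit has to come from the confidence interval on the Kaplan-Meier mean difference. Since we haven't started, I'll register the early-weighted Wilcoxon test as primary (`rho = 1`, stratified by trial), report logrank as well, and check the timing on a log mortality plot.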